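Dear student,

A chromatin biologist would naturally assume that more MPP8 on a stretch of DNA means more HUSH, the silencing complex to which that protein belongs. Yet MPP8 keeps other company, and can accumulate at sites that HUSH is leaving. One has to follow the complex's own subunit, TASOR, to know.

Someone culturing retina might likewise read all βIII-tubulin staining as regrowing axons. After the blood supply has been interrupted, though, more glial support cells crawl out, and some take the stain, exaggerating regeneration. Both researchers attribute a signal to its best-known source when it has others.

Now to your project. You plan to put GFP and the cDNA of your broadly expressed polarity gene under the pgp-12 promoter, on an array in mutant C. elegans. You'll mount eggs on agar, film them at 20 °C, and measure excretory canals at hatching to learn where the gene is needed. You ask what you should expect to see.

You too are trusting one badge of identity, at a stage when other cells may wear it. The promoter is your MPP8 or tubulin stain, and the rest of the embryo is your potential second source. Analogy alone can't say that it will light up, but existing pgp-12 and glt-3 reporters do show expression in other embryonic tissues. So expect some GFP elsewhere, though I can't tell you where or how much. The canals may well recover, tempting you to credit the excretory cell with help it might have received.

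Such rescue would fit cell autonomy without proving it, and no counterstain can undo the delivery of a gene. Keep the whole embryo in view as you film. Then repeat the rescue with the 785 bp preceding the T28H11.8 start codon, checking its reporter in the same way. It should appear only in the excretory cell, from threefold onward. That late start makes failure hard to interpret, but if those canals recover, you can argue for autonomy.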